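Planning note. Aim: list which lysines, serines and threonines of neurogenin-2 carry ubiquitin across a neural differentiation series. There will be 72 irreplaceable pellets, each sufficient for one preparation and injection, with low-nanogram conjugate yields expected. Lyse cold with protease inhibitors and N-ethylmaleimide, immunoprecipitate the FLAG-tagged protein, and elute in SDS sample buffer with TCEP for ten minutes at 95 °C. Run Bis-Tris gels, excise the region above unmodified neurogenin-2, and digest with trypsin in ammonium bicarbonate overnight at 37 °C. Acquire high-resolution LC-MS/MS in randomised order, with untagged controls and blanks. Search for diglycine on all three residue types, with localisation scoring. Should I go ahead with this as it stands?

We need three kinds of linkage to reach the spectrometer, so let's follow them through. N-ethylmaleimide can modify amines as well as cysteines, but its adduct is 125 Da, so we won't confuse it with diglycine at 114 Da. FLAG brings its own lysines, which might accept ubiquitin, but we can distinguish those by sequence. TCEP should leave both isopeptides and oxyesters alone, and Bis-Tris gels run near neutrality.

Heat and pH are harder to dismiss. Lysine holds ubiquitin through a stable amide, whereas serine and threonine hold it through esters. Ten minutes at 95 °C could hydrolyse some of those, particularly in an alkaline sample buffer. Any protein that loses its only ubiquitin then runs below the region we excise.

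We next leave the survivors overnight at 37 °C in bicarbonate, which starts near pH 8 and tends to drift upwards. That favours further hydrolysis. Trypsin also exposes a free amine on the diglycine remnant, which can attack its own ester and leave as a diketopiperazine. Either route gives us back an ordinary serine or threonine with no trace of modification.

Could enough survive anyway? With abundant material it might, and we don't know the rates for these peptides. At low-nanogram yields, though, even partial loss could put a site below detection. Untagged controls, blanks and localisation scores guard against false assignments, but none reveals a lost modification. We could get a convincing, lysine-dominated list with no pellets left to correct it.

The risk of selectively erasing serine and threonine sites is too high to go ahead as written. We should switch to cooler elution at slightly acidic pH and a short digest near pH 6.5, with extra trypsin to offset its lower activity. Before using any of the 72 pellets, we should take defined serine-, threonine- and lysine-linked conjugates through that whole workflow, including fragmentation, at realistic amounts in expendable lysate, and start only once all three are recovered and localised.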